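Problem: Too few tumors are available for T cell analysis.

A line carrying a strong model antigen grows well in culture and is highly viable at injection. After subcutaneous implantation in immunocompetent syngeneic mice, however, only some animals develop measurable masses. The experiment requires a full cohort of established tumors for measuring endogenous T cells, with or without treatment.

Early CD8 attack is the likely cause, and raising the inoculum may not overcome it. Administer depleting anti-CD8 once at inoculation, 200 µg intraperitoneally. Take can become complete. Allow about three weeks for CD8 cells to rebound into an abundant infiltrate expressing exhaustion markers. Pilot each new line against an isotype control, as evidence is narrow.

When testing immunotherapy, include identically treated undepleted animals and compare CD103 on tumor-specific CD8 cells. Even temporary interference at implantation can abolish cures from radiation plus anti-CTLA4. Whether this affects therapy begun three weeks after depletion is unknown.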